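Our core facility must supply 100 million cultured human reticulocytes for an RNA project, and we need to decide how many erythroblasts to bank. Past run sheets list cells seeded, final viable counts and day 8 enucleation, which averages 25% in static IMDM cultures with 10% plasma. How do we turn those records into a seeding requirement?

Seeding N erythroblasts that multiply G-fold, with fraction E enucleating, gives N × G × E reticulocytes. Therefore, N = 100 million ÷ (G × E).

Both G and E depend on the base, so your records carry IMDM's limitations, which plasma does not remove. Human plasma-like medium can raise G and approximately double E, cutting N by half or more. Supplement it simply with 500 µg/mL holo-transferrin, 3 U/mL erythropoietin and 2% human serum. Because evidence is limited, measure both factors in each base, using at least three donors and identical handling, before sizing the bank.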